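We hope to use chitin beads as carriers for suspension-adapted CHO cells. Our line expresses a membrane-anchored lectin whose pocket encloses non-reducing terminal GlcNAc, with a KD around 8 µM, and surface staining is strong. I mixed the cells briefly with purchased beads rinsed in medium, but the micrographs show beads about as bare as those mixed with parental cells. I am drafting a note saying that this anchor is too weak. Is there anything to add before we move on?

That note could blame the anchor for a shortage of ligand. A chitin chain offers your lectin just one end, often buried, and micromolar bonds generally hold a cell only when several form together.

Create more ends before deciding. Set aside some rinsed beads, and partially digest the others with an endo- and exochitinase mixture, such as that from *Trichoderma viride*. As an unvalidated first attempt, use 0.1–1 mg/mL at pH 6 and 25 °C, withdrawing beads at 15, 60 and 240 minutes. Rinse them thoroughly into medium, since liberated sugars compete for the pocket.

Offer treated and untreated beads to both stained cell lines. Incubate briefly, wash twice by gentle settling, and compare attached/(attached + free) among the remaining cells in about ten fields each. Keep the mildest digestion that distinguishes the lines and preserves the beads. If only expressing cells coat only treated beads, the anchor works.

Support for this approach comes from brief yeast assays with one lectin, so check separately that your cells stay attached during prolonged stirring.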